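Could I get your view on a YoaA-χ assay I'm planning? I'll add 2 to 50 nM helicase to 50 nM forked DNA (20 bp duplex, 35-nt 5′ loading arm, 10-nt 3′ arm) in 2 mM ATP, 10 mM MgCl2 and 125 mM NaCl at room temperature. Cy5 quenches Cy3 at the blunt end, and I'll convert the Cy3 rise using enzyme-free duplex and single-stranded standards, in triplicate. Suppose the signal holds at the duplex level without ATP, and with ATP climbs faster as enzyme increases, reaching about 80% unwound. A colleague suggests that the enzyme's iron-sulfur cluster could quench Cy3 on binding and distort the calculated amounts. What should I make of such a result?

Calibration against enzyme-free standards comes from simple DNA hybridisation measurements, and assumes that Cy3 brightness depends only on whether Cy5 is nearby. An iron-sulfur protein could break that assumption, since its cluster absorbs visible light and can quench dyes within a few nanometres.

The geometry here is unfavourable for that. YoaA loads on the 5′ arm, roughly 7 nm or more from the dyes, and passes them only briefly as unwinding finishes. A large error would require much of the product to retain enzyme beside Cy3. At 2 nM enzyme, only about 4% of the labelled strands could be occupied at once. Some quenching is possible at 50 nM, but it would understate unwinding and could not create an ATP-dependent rise. Adding 50 nM enzyme to the single-stranded standard would measure it more sensitively than the no-ATP control, where Cy3 is already dim.

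The calibration also counts only strands that are currently apart. Reannealing can therefore lower the plateau, although it should matter little early in the reaction.

The result should be read as ATP-dependent unwinding by YoaA-χ, reaching about 80% net strand separation. Cluster quenching is unlikely to alter that conclusion, and initial slopes give the best comparison across enzyme concentrations.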